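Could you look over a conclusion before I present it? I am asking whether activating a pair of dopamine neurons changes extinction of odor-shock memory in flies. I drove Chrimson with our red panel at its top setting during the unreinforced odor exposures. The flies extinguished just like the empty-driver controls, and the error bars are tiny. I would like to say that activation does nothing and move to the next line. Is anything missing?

You need dimmer light before you drop this line. The top setting is not necessarily the most sensitive test. Opsin behavior, circuit feedback or responses to the light itself may erase or reverse an activation effect as intensity rises. Your tiny error bars describe only the intensity you used.

Set up enough crosses for 1, 5, 20 and 100 percent output, with empty-driver flies beside the experimental flies at all four. Measure irradiance on the arena floor, leave the pulse pattern unchanged, and keep illuminating only the unreinforced exposures.

For each level, subtract its own control mean from the experimental mean and attach a confidence interval. Adjust for the four comparisons, then test whether genotype interacts with dose. Watch the videos for movement problems as well.

If an effect appears only at the bottom, extend the range downward and repeat with a fresh cross. Nobody knows how often bright light hides effects, so you may find nothing. For now, your slide should say, "No effect was detected at maximum intensity, and a contribution remains possible."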